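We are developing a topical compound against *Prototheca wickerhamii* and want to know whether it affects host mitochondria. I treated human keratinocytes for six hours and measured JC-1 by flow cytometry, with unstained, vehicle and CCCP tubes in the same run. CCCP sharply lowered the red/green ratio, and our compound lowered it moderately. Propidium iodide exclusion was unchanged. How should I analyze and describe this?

You can use the standard interpretation, in which a lower ratio indicates depolarization. That reading becomes unsafe when an uncoupler fails to lower the ratio, as can happen when *P. wickerhamii* itself is stained. Your stained cells are keratinocytes, and CCCP moved their signal in the expected direction. The organism your compound targets has no bearing on how the dye behaves in them.

Apply the same gates and compensation throughout, and subtract the matching unstained background from each channel. Calculate R = red/green, followed by F = R(compound)/R(vehicle) within each independent experiment. Plot the individual F values with their mean and confidence interval, and show CCCP beside them. Look over the separate channels as you normally would. Unchanged propidium iodide exclusion argues against leaky cells as the explanation.

If the decrease holds across experiments, write: "The compound reduced the JC-1 red/green ratio in keratinocytes, consistent with mitochondrial depolarization. CCCP produced the expected decrease." Give the effect as a fold change in ratio, since you have not calibrated it in millivolts.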